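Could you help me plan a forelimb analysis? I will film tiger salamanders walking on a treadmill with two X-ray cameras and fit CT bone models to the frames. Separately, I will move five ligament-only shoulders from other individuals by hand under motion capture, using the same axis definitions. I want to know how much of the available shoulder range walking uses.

Compare endpoints and combined rotations before calculating a percentage, because similar totals can hide shifted ranges. At the hip, a walking fire salamander can read roughly 20° past pooled cadaver extension. Whether shoulders do likewise needs checking.

Pool your shoulders, screening for leftover muscle and sparse sampling. If walking falls outside, have a colleague independently repeat the shoulder girdle registration and X-ray alignment for that pose and its nearest cadaver neighbour. Disregard gaps within the repeat error. For persistent ones, try comparing whole strides across living animals. Keep those frames and report them separately, without stretching the cadaver range.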